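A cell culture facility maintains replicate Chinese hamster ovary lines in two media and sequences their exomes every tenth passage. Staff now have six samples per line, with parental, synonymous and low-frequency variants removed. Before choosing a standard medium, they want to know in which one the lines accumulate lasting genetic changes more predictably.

Consider how a line's gene list grows. An established mutation is found repeatedly but contributes its gene once. Each sample can also contribute fresh errors and briefly successful variants, mostly private to that line.

Let two lines share s persistently mutated genes out of u altogether. Their Jaccard similarity is s/u. Adding t private genes from single detections gives s/(u + t), so similarity halves when t equals u. Media can thus differ through t alone. A frequency cutoff leaves any spike that clears it, and subtracting chance overlap leaves t in the denominator.

To reduce t, require each mutation to appear in at least two samples from its line. Only then collapse to genes, or unrelated spikes will imitate persistence. Calculate the difference between media in mean pairwise similarity with and without this requirement, permute line labels for each, and report both.

A gap that closes, with more transient-only genes in the less similar medium, suggests dilution. Judge predictability from the persistent sets, remembering that widely spaced samples can miss real adaptation.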